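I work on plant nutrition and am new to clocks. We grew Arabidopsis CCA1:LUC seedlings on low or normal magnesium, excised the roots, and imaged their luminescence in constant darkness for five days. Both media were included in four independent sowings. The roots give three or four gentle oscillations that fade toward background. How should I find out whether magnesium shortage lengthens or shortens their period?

Fading rhythms often change shape from day to day, which moves crests, dips and flanks by different amounts. Any single measure can mistake this for a period change, and two measures can reach significance in opposite directions. The evidence for such reversals is limited and may not extend to roots, but your traces let you check.

Remove spikes and the initial 12 hours, detrend with a centered 24-hour moving average, smooth across three hours, and keep hours 24 to 108. Count the rhythmic roots in each group too, as nearly flat controls give unreliable periods.

Now build a table with five period columns per root: a damped cosine fit, and the mean peak, trough, rising mean-crossing and falling mean-crossing intervals. Never merge the columns. In each, compare the media using 10,000 permutations within sowings, and multiply the p-value by five.

Report every column. Claim a direction, with its range, when the signs agree, and treat a single column's effect as provisional. Significant contradictions leave the question open, and a second reporter would be your next experiment.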